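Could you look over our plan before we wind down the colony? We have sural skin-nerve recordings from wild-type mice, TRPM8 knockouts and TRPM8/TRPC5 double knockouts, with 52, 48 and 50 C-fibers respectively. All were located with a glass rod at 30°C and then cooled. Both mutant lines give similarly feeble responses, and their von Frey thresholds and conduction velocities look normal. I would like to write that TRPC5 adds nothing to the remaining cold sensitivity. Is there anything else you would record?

Keep the mice, because you need a second search, using cold, in all three lines. A class that never appears among n units could still account for about 3/n of fibers, or 6% for you. If a few powerful responders survive the first deletion and vanish with the second, your mutants could look identical. Such fibers can have ordinary von Frey thresholds and conduction velocities, so those checks cannot reassure you.

1. Raise the bath to 33–35°C and speed up the flow for quick rewarming. Your present baseline may hide fibers with thresholds in the low thirties.
2. Split filaments until each carries C-fiber activity and one to five mechanical fields. Set the gain on these so that small spikes show.
3. Glide a 1 cm³ ice cube slowly just above the corium, never touching it. You want immediate, brisk firing that dies away soon after removal.
4. Ring that spot, establish that it is one unit, let it rewarm, and cool it to about 7°C over 60 seconds.
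5. Check its mechanical sensitivity to help distinguish nociceptors from pure thermoreceptors.
6. Write down every filament, including negative and multi-unit ones. Incidence is positives divided by filaments tested. Budget at least 100 per knockout line, since hits may be only a few percent.

For each unit, measure total spikes, peak rate, threshold and static fraction, meaning near-plateau spikes divided by all spikes. Take that window from your temperature trace, perhaps seconds 16–60. Rapidly adapting fibers will have low fractions.

Your percentage of responders must come only from rod-found units. Ice favors strong responders, so plot by search method before pooling anything. Also record rod-found units at the new baseline, or search method will be confounded with holding temperature.

If the double knockouts lack a strong class after comparable effort, the small counts will only be suggestive. Test whether a TRPC5 blocker suppresses that class in single knockouts before assigning the channel a role.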